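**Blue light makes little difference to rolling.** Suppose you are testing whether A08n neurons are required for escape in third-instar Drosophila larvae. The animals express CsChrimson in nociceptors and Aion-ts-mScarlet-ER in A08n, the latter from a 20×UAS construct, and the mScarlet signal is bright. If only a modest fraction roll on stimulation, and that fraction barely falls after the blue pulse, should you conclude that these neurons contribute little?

That conclusion would treat the first trial as normal behaviour, and so could dismiss neurons that matter. With 20×UAS expression of trafficking-enhanced Aion in A08n, nociceptive behaviour is impaired before the activating light is given. A response that is already weakened has less room to fall. The finding rests on a single type of behavioural measurement, but it applies directly to your preparation.

The cause is unsettled, with conductance in darkness, stress from the fusion protein and stray light all possible. Reducing expression should help whichever is responsible, whereas a brighter blue pulse does nothing for the baseline.

1. **Change the expression level.** This matters most. Use Aion-ts-mScarlet-ER in the 5×UAS vector pUAST-AttB, inserted at attP2. It provides enough opsin to inhibit the behaviour after blue light.
2. **Breed a matched control.** Keep the drivers and CsChrimson, and omit only the Aion transgene. Unlit Aion larvae cannot fill this role, because they would share any defect.
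3. **Rear both groups alike.** Keep them in darkness at 25 °C, feed yeast paste with 5 mM all-trans-retinal, and work under dim red light.
4. **Take the baseline.** Stimulate the nociceptors and record rolling before any larva receives blue light. Code the videos so that scoring is blind.
5. **Compare the groups.** They should roll at similar rates. If the Aion larvae already roll less, try reducing expression further before changing anything else.
6. **Activate and retest.** Begin with 460 nm light at 0.08 mW/cm² for 30 s, and expect rolling to fall in the Aion group.
7. **Reset and test again.** Begin with 595 nm light at 7 mW/cm². Separate the steps with 30 s of darkness.

Set the 20×UAS comparison aside, and judge the contribution of A08n from the fall in rolling that the 5×UAS larvae show against their recorded baseline.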